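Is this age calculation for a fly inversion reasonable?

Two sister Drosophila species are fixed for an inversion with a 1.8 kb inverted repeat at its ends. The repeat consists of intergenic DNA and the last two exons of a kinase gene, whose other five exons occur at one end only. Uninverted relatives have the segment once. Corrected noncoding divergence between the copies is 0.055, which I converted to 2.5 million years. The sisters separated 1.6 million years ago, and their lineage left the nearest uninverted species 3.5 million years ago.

Yes, about 2.5 million years is a reasonable age for this inversion.

This calculation misleads when a gene first duplicates in tandem and an inversion later separates the pair. The copies then start diverging before the rearrangement, and their age is too old for it. You would suspect that history if each end held a complete gene, particularly one from a tandem family, even with a single copy in the outgroup.

Your repeat is an arbitrary piece of chromosome, made of a spacer and the tail of a gene. That is what repair of staggered breaks leaves behind. The DNA between the offset cuts is copied regardless of gene boundaries, so the repeat and the inversion begin together.

To write it up, proceed as follows.

1. State the window from the phylogeny. Both sisters carry the inversion and their nearest relative lacks it, placing it 1.6–3.5 million years ago.
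2. Show both ends aligned against the uninverted region, marking the shared spacer and the point where the gene is cut short.
3. Make a tree of the copies and the corresponding segment from the relatives. The duplication should fall on the branch leading to the two sisters.
4. Give the calculation, T = K/(2r). With your noncoding distance K = 0.055 and a per-lineage neutral rate r = 0.011 per site per million years, T is 2.5 million years. Bootstrap the alignment for a sampling interval, and note that the rate is approximate.
5. Point out that T lies within the window. Since both timing and structure support a single event, report T as the inversion's age.

The ordinary assumptions still apply. Leave any transposon sequence out of the alignment, and look for long identical tracts, because gene conversion would make the estimate too young. Nothing you describe calls for changing your number.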